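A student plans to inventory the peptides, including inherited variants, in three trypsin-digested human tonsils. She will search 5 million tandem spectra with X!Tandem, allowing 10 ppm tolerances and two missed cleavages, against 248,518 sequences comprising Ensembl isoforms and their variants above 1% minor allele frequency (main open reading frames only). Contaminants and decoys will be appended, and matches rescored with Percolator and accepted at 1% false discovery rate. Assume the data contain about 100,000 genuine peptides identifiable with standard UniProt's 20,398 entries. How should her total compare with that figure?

A search engine digests the database in silico and compares each spectrum with the peptides whose masses fall within the precursor tolerance. Decoy matches then set the score needed for a 1% false discovery rate. The opportunity for chance matches therefore depends on the number of distinct candidate peptides.

Twelve times as many protein entries might seem to threaten a much stricter threshold, and it would cost identifications if those entries were unrelated sequences. Here, however, isoforms share most of their exons, and a variant protein usually differs from its reference in only one or a few tryptic peptides. Restricting the database to common variants and main reading frames keeps the additions modest. As a rough estimate, the distinct peptide pool grows by tens of percent, perhaps up to twofold. That shifts the threshold slightly and loses only borderline matches, especially after Percolator has improved the separation of correct and incorrect ones.

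The gains are also small. Most detectable peptides come from abundant proteins and already appear in canonical UniProt. The additions must cover an isoform-specific sequence or a variant carried by one of the three donors, and be abundant enough to yield a good spectrum. They should number roughly hundreds to a few thousand, offsetting the marginal losses.

Her total should be about 100,000 peptides, probably within a few percent, and will now include variant and isoform peptides that the standard database would miss.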